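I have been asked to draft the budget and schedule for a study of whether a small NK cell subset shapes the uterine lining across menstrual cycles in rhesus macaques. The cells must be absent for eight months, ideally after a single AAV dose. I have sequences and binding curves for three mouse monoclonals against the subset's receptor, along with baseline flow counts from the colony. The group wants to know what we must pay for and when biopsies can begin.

The schedule depends mostly on whether I rebuild the antibody first. My instinct is to budget for framework grafting and immunosuppression, since anti-drug antibodies (ADA) often eliminate vectored HIV antibodies within weeks. But those antibodies are unusually mutated, which correlates with ADA, so they may greatly overstate my risk. A plain mouse-rhesus chimera can sustain depletion for roughly nine months. Grafting could cost affinity, and immunosuppressants would disturb the cells we are studying. I will budget for a chimera pilot and hold the rest as contingency.

1. Among the good binders, I will favor the one nearest its germline and leave its variable domains alone.
2. I will add rhesus constant regions, using IgG1 with half-life-extending LS substitutions and a C-terminal heavy-chain tag.
3. The cassette gets a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ untranslated region to limit expression in antigen-presenting cells.
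4. I will compare native and codon-optimized versions of each chain, take the best-expressing pair, and recheck binding.
5. Animals must be AAV9-seronegative, with target allotypes that all bind.
6. Each receives AAV9 at 3 × 10^12 genome copies/kg across six intramuscular sites, without immunosuppression.

I expect blood targets to nearly vanish within about two weeks, with less complete loss in tissue. A modest ADA rise around peak expression in the second month is tolerable. I will release the contingency money only if ADA climbs while serum antibody collapses and targets return. Tag staining will expose coated survivors, and I must also count receptor-positive CD8 T cells.

Support for this design is thin, the reason it works is untested, and concurrent infection may have helped it last. I will therefore schedule the main biopsies after the pilot confirms durability and uterine depletion in our uninfected animals.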